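In embeddings of single-cell trees simulated with Splatter, endpoints and branchpoints often lie close to earlier segments, which methods may wrongly join. Across one to four bifurcations, Monocle2's pseudotime accuracy falls considerably as these short-circuits increase, while diffusion-map methods hold up. On sparsely sampled PROSSTT simulations, however, tools using Monocle2's DDRTree embedding overtake diffusion maps for pseudotime on more complex trees, except the very largest. Benchmarking on Splatter alone can therefore favour a method whose advantage disappears elsewhere, although diffusion maps give the best branch assignments on both simulators.

The likely explanation, only partly tested, is that Splatter's branches diverge too little. Alternatively, they may diverge properly and then be merged by count noise or embedding, in which case discarding those trees could hide a real weakness in a method.

1. Run every method on two differently constructed simulators, such as Splatter and PROSSTT, with the same bifurcation range and cells per branch. This reveals whether a ranking depends on the simulator, though not why.

2. Retain more dimensions as branching increases. Using N + 1 dimensions for N branches is workable but not shown to be best, and surplus dimensions might add noise.

3. Report pseudotime and branch accuracy at each bifurcation count. Limiting the main Splatter comparison to one to four bifurcations and reporting larger trees separately is a workable but incomplete precaution. Even on these small trees, tools using DDRTree assign branches worse than on PROSSTT.

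4. Before discarding trees or relying on one simulator, locate the overlap. In several simple and complex trees, measure gaps between non-adjacent branches, relative to branch length, in noise-free means. Compare with matched trees built to diverge. Much smaller gaps implicate the simulation, so regenerate those trees or report them separately. If gaps are similar, keep the trees and count nearest-neighbour links between non-adjacent branches in normalized counts and each embedding. Excess links implicate noise or embedding. This locates overlap without proving that it lowers accuracy.

This problem is known for Splatter with largely default count settings. Whether it extends to other settings, other simulators or real tissues is not established. Blaming the method remains right when it crashes or times out, or when it fails on verifiably well-separated branches that other tools resolve from the same data.

Recommend a method for complex lineages when its advantage holds on both simulators. If it wins only on short-circuited trees, run step 4. Count the win if the noise-free branches are well separated, and otherwise report it as specific to those simulations.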